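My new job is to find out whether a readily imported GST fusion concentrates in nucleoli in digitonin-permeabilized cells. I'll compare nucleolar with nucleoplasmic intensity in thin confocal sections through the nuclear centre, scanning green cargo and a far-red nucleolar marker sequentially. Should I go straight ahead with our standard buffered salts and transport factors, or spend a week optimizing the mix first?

Bleed-through is the obvious objection, but sequential scans of such distant colours deal with it. What catches my eye is soluble protein passing through a mass of insoluble material, where many small attractions can detain it. Something similar happens in chromatography, where part of an injected acidic peptide can linger in the instrument and distort the calibration.

My fusion may well coat the cytoplasmic remnants, which would depress a nuclear-to-cytoplasmic ratio. To mislead me, though, that signal has to enter the calculation. Both my regions lie inside the nucleus, and the optical section excludes cytoplasm above and below. Cargo stranded outside can't make a nucleolus brighter than the nucleoplasm beside it.

So I'll use the standard mix now, outline nucleoli from the marker channel, and calculate enrichment in at least 30 cells.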